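A tumour cell with little cytokeratin can pass unseen in a blood sample stained for that very protein. Directly labelled antibodies light up cells that have plenty, but leave most dim cells at background. Validation on a bright cell line conceals the undercount, so recovery must be measured with the dimmest relevant line.

Similarly, a stain that detects the protein LRRK2 in human immune cells can make normal mouse cells look like cells lacking the gene. The mice do have the protein, but probably too little for this procedure.

In both cases, a test that suffices for an easy target misclassifies a harder one. Consider a worked case.

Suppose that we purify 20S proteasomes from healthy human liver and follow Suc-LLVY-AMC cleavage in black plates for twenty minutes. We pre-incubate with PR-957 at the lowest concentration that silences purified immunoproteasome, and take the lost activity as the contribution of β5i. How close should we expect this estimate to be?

Again, one target sets the test strength for a varied population, whose less responsive members may be missed. Immunoproteasome corresponds to the bright line and the human cells. The harder targets lie among the intermediate proteasomes, which make up roughly a third to a half of the liver's total.

Expect an underestimate. If a subtype supplies 20% of activity and is only half inhibited, ten percentage points are wrongly assigned to standard proteasomes.

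The analogy cannot identify that subtype. It is the β1–β2–β5i intermediate, which needs more PR-957 than the other β5i-containing forms, for reasons not established. The evidence comes from engineered cells, so measure the shift yourself. Purify this form from standard-proteasome cells overexpressing β5i, and confirm by immunoblot that β5 is completely replaced. Titrate it alongside the other subtypes from 10 nM to 10 µM. Because excess inhibitor also blocks β5, select a dose that silences this intermediate and still spares standard proteasome.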